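When larvae stuck in their first stage moult after being fed cholesterol, it seems fair to call them rescued. Yet flies with many hormone-making enzymes weakened can do this, probably through remaining activity, and then stall. The hormone itself takes them further. An easy milestone can make unequal treatments look equivalent.

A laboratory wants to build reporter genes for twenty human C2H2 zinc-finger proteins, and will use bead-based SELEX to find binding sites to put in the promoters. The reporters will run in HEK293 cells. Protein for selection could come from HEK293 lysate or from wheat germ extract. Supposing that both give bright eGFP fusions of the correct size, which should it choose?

The options tie on an undemanding test, and such ties conceal differences that emerge only when more is asked. Expression corresponds to the first moult, and a motif to continued development. Treating the sources as equal, and picking lysate to match the reporter cells, would probably leave most reporters without a site.

The larvae can't tell us which source wins, and the reason is unknown. In practice wheat germ does, with perhaps eleven motifs from twenty proteins against three or four from lysate. Sequence preferences agree where both work, so matching the host offers little. Clone into an SP6 wheat germ vector with N-terminal eGFP, and allow 5 µL of reaction per selection per cycle. Build reporters from confirmed motifs, and turn to lysate for the proteins that yield none.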